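A hasty reader, seeing that a "transfer-deficient" ATG2A mutant cannot replace the normal protein, concludes that cells need it to transfer lipids between membranes. Yet such mutants can also be poor at holding the membranes together, even when their abundance and location look normal. Either defect could explain the failure.

Starved Zymomonas bacteria invite a similar mistake. A mutant without ATP synthase's catalytic part shows no ATP rise after acid, apparently assigning the whole rise to that enzyme. But it also responds weakly to glucose, which needs no synthase, and nobody knows why. In each case, a function presumed intact needs its own measurement.

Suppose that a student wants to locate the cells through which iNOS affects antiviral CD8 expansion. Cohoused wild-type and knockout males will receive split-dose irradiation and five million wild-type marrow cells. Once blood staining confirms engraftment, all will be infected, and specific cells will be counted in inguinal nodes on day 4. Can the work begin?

The design presumes that the altered hosts retain everything else that the count requires. Engraftment, like normal ATG2A abundance, is reassuring but tests the wrong thing. Just as membranes must be held before lipids move, lymphocytes must be trapped before they multiply in a node. If trapping fails, low counts will falsely suggest that host iNOS promotes proliferation.

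Irradiated iNOS-deficient hosts can have exactly this defect, although the evidence is modest. Intact knockouts swell normally and contain roughly double the usual number of specific cells, so they cannot vouch for the chimeras. Before starting, the student should add the equivalent of the glucose test: uninfected animals of each chimera type, against which to measure the rise in total and bystander cells. Unirradiated mice of both genotypes, infected and uninfected, should run alongside. Specific counts can be interpreted as expansion only where nodes swell comparably.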